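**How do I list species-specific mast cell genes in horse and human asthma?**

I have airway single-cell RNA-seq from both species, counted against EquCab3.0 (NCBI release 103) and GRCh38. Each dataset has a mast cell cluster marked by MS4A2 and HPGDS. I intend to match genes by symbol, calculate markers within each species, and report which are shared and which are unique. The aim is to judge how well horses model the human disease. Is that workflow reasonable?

Check the horse labels before matching. Tryptase appears to be annotated as RET there, so your workflow could falsely report tryptase as human-specific and a receptor kinase as horse-specific.

If TPSAB1/TPSB2 is missing, sort the equine mast cell markers by fold change and examine unexpected names, RET first. Expression alone is only suggestive, so align that entry's reference protein with human tryptases. Strong homology, a conserved histidine, aspartate and serine triad, and roughly 275 residues instead of 1,100 support tryptase. If confirmed, map it to human TPSAB1 and TPSB2 jointly, then compare species.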